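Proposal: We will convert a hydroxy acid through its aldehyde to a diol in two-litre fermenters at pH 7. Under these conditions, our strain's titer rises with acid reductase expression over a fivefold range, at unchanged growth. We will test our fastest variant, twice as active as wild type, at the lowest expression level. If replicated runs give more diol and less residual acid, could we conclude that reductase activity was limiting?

Review: Accelerating one step can backfire when the next cannot keep pace, as when strongly induced bacteria make a fluorescent protein mostly without its pigment, probably by outrunning the supply. In pathways like yours, surplus aldehyde probably harms cells, which can let a slow variant win in the fermenter.

That requires activity to be past its optimum, however. Your fermenter titer is still climbing, with healthy growth, across a range that comfortably includes a doubling. Choosing the fastest variant is therefore sound, and the supposed result would support your conclusion. Run it against wild type as proposed.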